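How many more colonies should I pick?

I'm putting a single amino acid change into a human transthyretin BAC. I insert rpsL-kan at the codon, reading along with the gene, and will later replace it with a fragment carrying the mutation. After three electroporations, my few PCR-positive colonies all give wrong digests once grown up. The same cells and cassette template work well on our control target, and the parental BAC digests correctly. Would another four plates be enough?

Most people would pick more colonies, but that only helps if your design can give a stable clone. With working controls and repeatedly wrong digests, I would flip the cassette first.

Although it brings its own promoter and won't be in your mutant, E. coli has to maintain the BAC while it is there. For transthyretin gene replacement, pointing with the gene is the troublesome arrangement and pointing against it is the workable one. Nobody knows why, and your insertion site differs, so treat this as a lead to test. On an unfamiliar gene, I'd make both from the outset.

Keep your two 50-base homology arms and trade the 24-base cassette-binding ends between the primers. Re-pair your screening primers too, because the kanamycin end will now face upstream.

Confirm both junctions and run a digest on a pulsed-field gel. Then electroporate good DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette, to shed any unmodified BAC. If the regrown clone keeps its pattern and is streptomycin-sensitive, bring in your mutation.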